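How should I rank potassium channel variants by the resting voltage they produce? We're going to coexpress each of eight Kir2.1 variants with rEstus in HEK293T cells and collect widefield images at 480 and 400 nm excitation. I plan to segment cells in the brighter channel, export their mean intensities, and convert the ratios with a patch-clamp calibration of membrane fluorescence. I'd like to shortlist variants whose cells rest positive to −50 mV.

Change your masks before applying that cutoff. Filled cell masks include internal spots that are bright at 400 nm but easily missed at 480 nm. They pull F480/F400 down, so a variant could make your shortlist by reading falsely depolarized.

Draw a band along each cell's edge and examine it in both images, deleting sections with spots or poor membrane labeling. From identical pixels, compute (F480 − background480)/(F400 − background400). Build the patch-clamp calibration from such bands too, then convert each cell's ratio and rank the variants by median voltage.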